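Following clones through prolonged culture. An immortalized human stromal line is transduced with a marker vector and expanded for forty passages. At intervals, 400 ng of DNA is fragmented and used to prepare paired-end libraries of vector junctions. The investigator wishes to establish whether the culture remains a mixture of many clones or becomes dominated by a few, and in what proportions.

The natural first choice is to keep BLAT alignments with at least 95% identity and count distinct fragment lengths. Both steps can conceal dominance. Reads from one site share any local disagreement with the reference, so a whole clone can be rejected. Abundant clones also use up the possible lengths, a loss that maximum-likelihood correction does not fully repair.

A safer procedure has four steps.

1. Include a unique molecular identifier (UMI) in the linker, and save it before trimming.
2. Map with BWA-MEM without an identity cutoff. Require an exact match over the first three genomic bases, 60 or more aligned bases, and high mapping quality in repeats.
3. List ambiguous hits separately, and merge positions within about seven bases.
4. Calculate abundance as site UMIs divided by total UMIs, counting each once per site. A leading site whose fragment fraction falls well below its UMI and read fractions is probably saturated.

Because these failures are documented in only one line, validate the settings on clones of known copy number and on dilutions that include 50% and 75%. If BLAT is obligatory, compare 95%, 80% and no cutoff, relaxing its internal threshold too, and inspect sites whose abundance jumps. No single setting is always best.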